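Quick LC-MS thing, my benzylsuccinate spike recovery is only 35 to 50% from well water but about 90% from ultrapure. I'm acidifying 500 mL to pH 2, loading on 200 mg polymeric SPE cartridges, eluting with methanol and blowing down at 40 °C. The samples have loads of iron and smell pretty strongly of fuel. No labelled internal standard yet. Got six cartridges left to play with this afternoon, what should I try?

Use the cartridges to separate ion suppression from extraction loss. My best bet is suppression by fuel-derived organic acids, followed by breakthrough as those organics load the sorbent, then losses on iron precipitates.

Using one well water, with spikes well above background, I'd run these:

- Cartridge 1 gets 500 mL unspiked. Split the final extract and spike half.
- Cartridge 2 gets 500 mL spiked as usual.
- Cartridge 3 goes in series beneath cartridge 2 and is eluted separately to catch breakthrough.
- Cartridge 4 gets 100 mL spiked, with the usual final extract volume.
- Cartridge 5 gets 100 mL unspiked, split and spiked like cartridge 1.
- Cartridge 6 gets 500 mL spiked, with about 0.5 g of disodium EDTA dissolved before acidifying.

Subtract the native signal, then compare the spiked half of extract 1 with a solvent standard. If it also reads 35 to 50%, suppression explains the loss. You can get an early hint now by injecting an existing extract diluted fivefold and tenfold and seeing whether calculated recovery climbs. The fix is to dilute or load less, as sensitivity allows, and slow the gradient around the peak.

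Analyte on cartridge 3 means breakthrough, so use 100 mL if cartridges 4 and 5 show good recovery, or move to 500 mg of sorbent. If cartridge 6 improves things, keep the EDTA and acidify future samples at collection, before iron precipitates. Leave the blowdown alone, since your ultrapure recovery largely clears it.

If nothing helps, try mixed-mode anion exchange to remove neutral fuel components, or ethyl acetate extraction of the acidified water. Until you have a labelled standard, quantify by standard addition before extraction, which corrects for both suppression and losses.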